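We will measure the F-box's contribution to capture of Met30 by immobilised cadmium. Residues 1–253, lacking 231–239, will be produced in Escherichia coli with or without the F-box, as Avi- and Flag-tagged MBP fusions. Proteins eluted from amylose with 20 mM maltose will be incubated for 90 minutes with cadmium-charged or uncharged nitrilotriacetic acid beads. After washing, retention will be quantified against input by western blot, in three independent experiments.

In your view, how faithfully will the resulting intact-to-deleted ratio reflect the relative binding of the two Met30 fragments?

The ratio should reflect the relative capture of the two fragments well, within the precision of a quantitative western blot.

The obvious question is whether MBP, at roughly 42 kDa, could bind the beads or change how Met30 behaves. To distort the comparison substantially, it would have to supply much of the retained signal or affect one fragment very differently from the other. Neither is likely. MBP has no cysteines or polyhistidine tract, and none of the listed tags offers a strong cadmium site, so their binding should be weak and largely removed by washing. Both constructs carry the same tags, which means that any residual binding would pull the ratio slightly towards one and would not create an F-box dependence. MBP also folds as a separate domain and helps to keep its partner soluble.

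The rest of the design supports the comparison. Maltose at 20 mM does not appreciably chelate cadmium, the uncharged beads measure sticking to the matrix, and normalising to input corrects for differences in protein yield. The shared Flag epitope allows equivalent detection, and the 231–239 deletion is common to both proteins.

Subtract the uncharged-bead signal, divide by input within the blot's linear range, and report the ratio from each of the three experiments. A value reproducibly above one would show that the F-box promotes capture by immobilised cadmium, while a value near one would indicate little contribution under these conditions.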